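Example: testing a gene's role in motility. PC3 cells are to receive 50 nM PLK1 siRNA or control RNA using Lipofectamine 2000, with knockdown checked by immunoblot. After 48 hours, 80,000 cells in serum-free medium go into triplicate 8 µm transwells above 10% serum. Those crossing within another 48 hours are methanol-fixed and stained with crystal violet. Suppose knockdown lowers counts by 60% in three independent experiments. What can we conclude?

I first ask what determines the number of stained cells: how many cross, but also how many survive and divide. PLK1 is essential for mitosis, and depleting it in PC3 cells should cause mitotic arrest followed by substantial death. The assay spans 48 to 96 hours after transfection, when those effects should be strong.

Does seeding equal numbers protect me? It corrects only for earlier losses. If controls double roughly once or twice in the transwell experiment while depleted cells merely stop dividing, the knockdown population ends up 50 to 75% smaller. Serum starvation would soften that, but serum diffuses upward and cells that cross sit in it. Adding death could readily account for the whole 60%. Cells rounded in mitotic arrest also crawl poorly, without implying any specific motility function.

I can conclude that the siRNA reduces the number of cells recovered beneath the membrane, most likely largely through arrest and death. A role in motility isn't established. To test that, I would use an earlier, shorter assay with viable counts under matched conditions, and track living interphase cells by time-lapse, confirming any slowing with an siRNA-resistant rescue.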